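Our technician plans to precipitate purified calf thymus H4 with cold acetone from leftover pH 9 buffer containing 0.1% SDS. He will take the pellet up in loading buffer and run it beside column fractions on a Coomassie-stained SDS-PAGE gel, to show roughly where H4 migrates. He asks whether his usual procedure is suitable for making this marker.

Acetone is a concern when calf histones go from basic detergent buffer to intact mass spectrometry. There it leaves H1 undetectable and adds +98 Da satellites, going by the little evidence available, and trichloroacetic acid is the better default. This pellet, however, will only mark the position of H4 on a gel. It has no H1 to lose, acetone recovers H4, and ordinary SDS-PAGE cannot resolve 98 Da. Nothing is being quantified either. He should go ahead with acetone as planned.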